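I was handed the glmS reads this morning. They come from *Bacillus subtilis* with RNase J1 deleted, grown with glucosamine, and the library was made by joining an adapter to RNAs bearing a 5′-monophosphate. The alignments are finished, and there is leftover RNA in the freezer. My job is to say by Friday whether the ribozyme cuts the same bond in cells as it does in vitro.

What could this library actually capture? The ribozyme makes a 5′-hydroxyl, so I should see next to nothing at +1, the base just after the cut. In this mutant, something still unidentified takes off two nucleotides and leaves a ligatable phosphate. A peak at +3 would therefore agree with the in vitro site, although a literal reading would suggest that the cut had moved.

I'll count back two from the first strong peak and compare that coordinate. Then I'll kinase-treat the leftover RNA and make another library, where +1 should appear.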